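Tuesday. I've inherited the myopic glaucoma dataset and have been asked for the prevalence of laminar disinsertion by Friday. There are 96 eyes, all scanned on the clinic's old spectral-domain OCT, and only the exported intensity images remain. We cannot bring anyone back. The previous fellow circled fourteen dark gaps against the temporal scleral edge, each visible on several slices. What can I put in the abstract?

I can only call these suspected defects. Birefringent sclera can turn light away from the polarization conventional OCT detects, producing false gaps on slice after slice. The real test is whether a gap persists when two orthogonal channels are combined as |E1|² + |E2|², and my exports cannot provide that. I'll name the scanner, list marginal gaps apart from central holes, and write "birefringence artifact could not be excluded." No dependable correction factor exists, so I'll recalculate prevalence with some gaps reclassified and see whether our conclusion changes.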